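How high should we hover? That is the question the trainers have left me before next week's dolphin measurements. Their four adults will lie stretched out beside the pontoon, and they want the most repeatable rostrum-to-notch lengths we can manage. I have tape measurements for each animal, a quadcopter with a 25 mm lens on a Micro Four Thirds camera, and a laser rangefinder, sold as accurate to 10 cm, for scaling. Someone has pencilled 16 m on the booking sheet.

Each length is made by multiplying a pixel count by a scale proportional to the laser's reading. That beam leaves a rocking aircraft and bounces off water, so its working error may be 30–40 cm. For a straight dolphin, this matters more than a misplaced pixel, and climbing makes it a smaller fraction of the height. I am changing the sheet to 45 m. I expect similar averages with a half to a third of the spread. Support for that ratio is slim, so I will check separate hovers at both heights against the tape.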